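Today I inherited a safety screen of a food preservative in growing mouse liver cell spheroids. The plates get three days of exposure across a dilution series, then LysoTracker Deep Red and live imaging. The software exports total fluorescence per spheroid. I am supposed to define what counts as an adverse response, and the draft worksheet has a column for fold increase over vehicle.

First I must score loss of total signal. Deep Red stains the living outer layers, so less viable tissue means less fluorescence. Waiting for a stress-related increase would miss arrested spheroids, whose smaller size outweighs any slight brightening.

I will divide totals by vehicle and find the dose halfway down each decline, which may precede visible damage. The evidence comes from a few cancer models, and this preservative might affect lysosomes. I will therefore measure ATP in the same wells and check that the midpoints agree within roughly twofold.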